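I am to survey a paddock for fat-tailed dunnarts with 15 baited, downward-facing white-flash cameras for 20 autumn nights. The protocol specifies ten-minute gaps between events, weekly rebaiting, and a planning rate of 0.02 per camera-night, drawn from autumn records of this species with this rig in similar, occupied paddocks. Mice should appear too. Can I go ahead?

I am inheriting a number, so I should ask whose it is. A rate taken from an easier subject makes a difficult one look easy, and here that would turn a miss into a false absence. Julia Creek dunnarts can appear on such cameras a tenth as often per night as in box traps, even amid plentiful bycatch. Experience is mixed, which is why one checks the rate for each species and setup.

But that mistake requires a mismatch, and my figure already comes from the same animal, rig and season on occupied ground. My chance of detection is 1 − 0.98^300, nominally above 99%. I will deploy as written and report that probability with the result.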